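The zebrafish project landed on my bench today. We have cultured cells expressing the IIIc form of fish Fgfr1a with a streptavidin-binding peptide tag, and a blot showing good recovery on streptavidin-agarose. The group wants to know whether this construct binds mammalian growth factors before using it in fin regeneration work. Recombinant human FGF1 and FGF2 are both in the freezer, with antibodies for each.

I'll begin with FGF2. Although less basic, FGF1 can cling to streptavidin-agarose, so its band could suggest cross-species binding where none exists. Receptor beads and an equal volume of empty beads will each get 5 µg FGF2 for an hour at 4°C. I'll wash with lysis buffer containing 0.3% Nonidet P-40, follow with PBS, and blot the eluates. These conditions have limited support and may need adjusting for the fish receptor, so I'll believe the interaction only if the empty beads retain far less ligand.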